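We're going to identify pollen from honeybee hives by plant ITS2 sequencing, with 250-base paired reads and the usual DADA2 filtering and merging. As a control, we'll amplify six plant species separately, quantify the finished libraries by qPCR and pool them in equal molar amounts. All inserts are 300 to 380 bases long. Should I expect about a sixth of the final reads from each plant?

Best answer: Most people would warn you about primer bias, but pooling equal amounts after amplification takes care of that.

I'd look further downstream, where some of the data get discarded before the shares are calculated. Whenever removal depends on a property that differs among the things being compared, equal inputs give unequal outputs. People blotting worm proteins meet this when they spin away debris: membrane-bound protein goes down too, sometimes more in one strain, which then falsely appears to have less.

Your clearing spin is the quality filter plus the merger. A plant whose reads fare badly would fall below a sixth, lifting the others, and you might blame your pipetting or later decide that bees avoid it.

In fungal ITS2, particular taxa suffer a mid-read quality collapse, enough for standard DADA2 to wipe out a dominant genus. Sliding-window trimming before filtering brings them back. I don't know whether any of your plants behave that way, so treat equal shares as something to test.

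Compare raw and merged counts for each species. Then repeat with Trimmomatic SLIDINGWINDOW:5:20 in paired mode before filtering, leaving truncLen=0. An affected plant should regain reads, provided its mates still overlap. Your longest insert needs them to total 392 bases, so if it drops out, soften the trimming or analyse forward reads alone.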